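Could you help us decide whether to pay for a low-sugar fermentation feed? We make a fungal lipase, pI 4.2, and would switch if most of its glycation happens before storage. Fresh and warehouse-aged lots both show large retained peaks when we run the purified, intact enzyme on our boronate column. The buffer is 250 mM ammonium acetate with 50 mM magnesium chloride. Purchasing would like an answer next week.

First, remeasure both lots with the magnesium removed and ammonium acetate cut to 100 mM at pH 8.6. Your present buffer can retain unglycated acidic protein, which could wrongly implicate fermentation. Treat 100 mM as provisional, and reduce salt until fresh-lot binding is as low as consistent replicates allow. Release the bound enzyme with 400 mM sorbitol, checking that more recovers nothing extra. Then compare bound area over total area between lots, verifying both fractions by intact mass. Consider the new feed only if fresh enzyme still carries most of the glycation seen after aging.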